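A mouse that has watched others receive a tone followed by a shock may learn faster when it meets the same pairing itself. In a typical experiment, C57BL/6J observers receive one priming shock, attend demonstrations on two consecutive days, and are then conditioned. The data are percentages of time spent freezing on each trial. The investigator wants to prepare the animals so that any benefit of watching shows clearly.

The usual first thought is to house observers alone, either to heighten their interest in demonstrators or to prevent companions from calming them. In this strain, that works against the experiment. Isolation starting only a day before observation reduces later freezing, mainly while the observers are being conditioned themselves. Watching can roughly double freezing at that stage, although isolation need not remove the entire advantage.

Establish groups of about four, separate from demonstrators, two to four weeks ahead. Adults need compatible companions of the same sex. Give each intact group a clean cage 24 hours before starting, and return every observer to it between demonstrations. After the last demonstration, limit solitary holding to about 15 minutes before testing. House and prime controls identically, but give their demonstrators tones alone.

This advice rests on slender evidence from young animals in mixed-sex, mixed-strain cages, and it does not appear to hold for BALB/cJ mice. Isolation may also affect conditioning in general. To check locally, test grouped and isolated mice both with and without observation, and examine the interaction.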